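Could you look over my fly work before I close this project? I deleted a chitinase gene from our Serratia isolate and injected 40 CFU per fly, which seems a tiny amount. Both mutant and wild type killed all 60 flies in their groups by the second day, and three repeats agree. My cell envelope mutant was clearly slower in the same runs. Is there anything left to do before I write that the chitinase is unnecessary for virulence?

Yes, you need a comparison at a dose that a few wild-type-infected flies survive. Forty cells sounds tiny, but it kills everything, and a mild defect can stay hidden under those conditions. Your envelope mutant establishes only that severe defects are visible. Here is my plan.

1. Try wild type at about 40, 13 and 4 CFU, then adjust toward 90–95% mortality. Be careful near 3 CFU, where chance leaves 5% of flies uninfected.
2. Inject all strains in parallel at the chosen dose and at triple that dose, keeping your groups of 60.
3. Plate each suspension, since slightly underdosing the mutant could mimic attenuation.
4. Score for about four days. Run a log-rank test against wild type at each dose, and report timing and final survival.
5. Repeat from independent cultures, and complement the deletion if a difference appears.

A defect confined to the lower dose would suggest a modest contribution. Support for this design is narrow, so trust your own titration. Meanwhile, write that no difference was detected at 40 CFU.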